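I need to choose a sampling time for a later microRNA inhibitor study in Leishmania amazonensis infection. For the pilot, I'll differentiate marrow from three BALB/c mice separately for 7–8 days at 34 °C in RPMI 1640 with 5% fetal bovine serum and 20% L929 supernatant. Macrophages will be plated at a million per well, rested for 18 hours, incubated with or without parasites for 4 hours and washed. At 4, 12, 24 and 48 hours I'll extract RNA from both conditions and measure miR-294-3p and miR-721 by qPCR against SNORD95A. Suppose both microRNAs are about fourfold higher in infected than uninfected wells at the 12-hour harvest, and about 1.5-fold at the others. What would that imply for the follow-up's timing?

Let's follow a macrophage. It is lifted, replated, rested for 18 hours, then meets parasites and gets washed. Settling and medium changes could shift its microRNAs, but its uninfected neighbour goes through the same handling and is harvested at the same hour. Shared drift therefore drops out of our ratio. To manufacture this peak, the controls alone would need to dip nearly threefold at 12 hours and then recover. That is unlikely, and we would see it in their values.

We might also wonder whether infection lowers SNORD95A, lifting both ratios together. That would require a transient shift of about 1.4 cycles relative to the other harvests, which is a lot for a stable small nucleolar RNA and would show in the raw CTs.

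So we have an infection response that is strongest at 12 hours among the times sampled, and we should use that harvest for the follow-up, keeping the same culture conditions and time zero. We should deliver the inhibitors before infection so that they are active during the rise. If we also measure downstream protein or parasite burden, we can add a 24- or 48-hour harvest, since those effects will lag.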